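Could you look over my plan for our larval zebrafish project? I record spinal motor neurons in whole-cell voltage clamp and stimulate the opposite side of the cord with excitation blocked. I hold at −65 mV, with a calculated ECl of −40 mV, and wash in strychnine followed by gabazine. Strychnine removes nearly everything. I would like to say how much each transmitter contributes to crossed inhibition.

Calling this almost purely glycinergic could overlook GABA receptors sitting near reversal. Despite dialysis, the two IPSCs may reverse 10–15 mV apart, as much as 30 mV below calculated ECl.

In each neuron, evoke responses from −105 to +15 mV before and during strychnine, confirming that gabazine abolishes the remainder. Correct voltages for junction potential and series resistance. Plot the remainder (GABA) and the difference (glycine) against voltage, then compare their slopes at −60 mV. Findings vary between preparations, so check where your own curves cross zero.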